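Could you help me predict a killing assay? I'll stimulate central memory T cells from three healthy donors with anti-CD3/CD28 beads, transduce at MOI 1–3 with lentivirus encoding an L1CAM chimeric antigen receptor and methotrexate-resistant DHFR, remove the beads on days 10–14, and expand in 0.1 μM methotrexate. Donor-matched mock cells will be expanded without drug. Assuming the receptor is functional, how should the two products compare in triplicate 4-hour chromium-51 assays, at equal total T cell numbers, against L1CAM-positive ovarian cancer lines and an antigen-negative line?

Methotrexate does more than enrich transduced cells, since it can also stress them and alter which subsets expand. Resistant DHFR should protect expressing cells at 0.1 μM, however, and four-hour killing uses preformed granules without requiring division. Drug carried through the washes would be too dilute and too slow-acting to release chromium from targets.

Bead stimulation, transduction and selection could leave the products with different CD4:CD8 ratios. A twofold difference in CD8 content would act roughly like a twofold change in effector-to-target ratio. That could shift the size of the response, but mock cells have little basis for recognising these targets, and few alloreactive cells will be present without prior priming. Even a CD8-rich mock product should kill poorly. Both products receive the same beads, which are removed before testing, and any nonspecific activation should also show against the antigen-negative line.

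On the target side, harsh trypsinisation can cleave surface L1CAM. Loss would have to be extensive to abolish recognition, and labelling allows some recovery, so gentle detachment is sufficient. Ordinary chromium labelling and washing should leave the antigen intact, with leakage accounted for by spontaneous-release wells.

The receptor-bearing product should therefore lyse L1CAM-positive lines clearly more than donor-matched mock cells, with lysis rising with effector-to-target ratio. Rough expectations are tens of percent at high ratios, against about 10% or less for mock cells, with both products near background on the negative line. Magnitude will vary by donor and target, and measuring receptor-positive and CD8 fractions will help explain that variation. This pattern would support L1CAM-directed killing.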